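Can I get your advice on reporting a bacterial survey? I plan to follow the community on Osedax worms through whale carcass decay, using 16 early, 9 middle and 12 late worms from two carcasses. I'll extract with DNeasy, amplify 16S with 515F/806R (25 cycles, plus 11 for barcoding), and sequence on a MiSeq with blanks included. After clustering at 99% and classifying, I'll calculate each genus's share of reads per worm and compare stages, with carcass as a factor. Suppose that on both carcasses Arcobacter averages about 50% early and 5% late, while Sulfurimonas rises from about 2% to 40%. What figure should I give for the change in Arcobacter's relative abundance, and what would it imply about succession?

Let's follow the material through. DNeasy lysis can favour easily opened cells, but both genera are Gram-negative relatives, so we expect similar recovery. Primers and 36 total cycles can also skew shares, but a consistent preference cannot create this reversal. The Arcobacter to Sulfurimonas ratio moves from 25:1 to 1:8, a 200-fold swing, far beyond any plausible change in bias between stages.

We also extract the worm and any internal symbionts, so their reads could dilute the surface community. We should remove host reads and sample comparable tissue, but dilution would lower both genera together, whereas one rises twentyfold.

Finally, reagents bring their own DNA, and Arcobacter can be a contaminant. To explain this pattern, it would have to supply nearly half the reads selectively in early worms. That is unlikely with bacteria-rich tissue, and our blanks would expose it.

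So we report that Arcobacter fell from about 50% to 5% of reads, a drop of 45 percentage points, equivalent to tenfold or 90%, with intervals and the values for each carcass. This supports succession from an Arcobacter-dominated to a Sulfurimonas-dominated community on both carcasses. The claim concerns composition, and it does not establish a tenfold fall in cell numbers or the cause of the turnover.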